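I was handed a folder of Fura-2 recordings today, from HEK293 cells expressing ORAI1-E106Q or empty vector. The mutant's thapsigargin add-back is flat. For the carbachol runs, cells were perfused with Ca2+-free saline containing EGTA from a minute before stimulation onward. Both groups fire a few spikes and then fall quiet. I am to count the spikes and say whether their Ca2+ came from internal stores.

I will count each cell's spikes from carbachol addition and attribute them to store release. Would anything undermine that? With Ca2+ outside, a pore mutant can flatten the add-back while apparently passing enough undetected influx to support spiking, and I would need a zero-entry reference. These cells were in Ca2+-free EGTA throughout the response, however, so even unblocked channels had essentially no Ca2+ to admit. The ordinary reading holds. I will average the counts per coverslip, compare the groups and send the summary without requesting more recordings.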